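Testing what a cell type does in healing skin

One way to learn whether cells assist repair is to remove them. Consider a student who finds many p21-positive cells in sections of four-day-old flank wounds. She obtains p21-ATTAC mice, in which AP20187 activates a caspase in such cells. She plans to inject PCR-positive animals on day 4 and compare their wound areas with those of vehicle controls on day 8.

Her design could miss a real contribution in two ways. First, a positive PCR does not distinguish one transgene copy from two. A single dose that delays healing in homozygotes may do nothing detectable in heterozygotes, probably because they make too little caspase. She should run genomic qPCR against a reference gene, calibrate to a known heterozygote, and breed both groups from animals whose 2^(−ΔΔCt) is about two.

Second, cells can be plentiful after their main work is done. Skin holds p21 mRNA in reserve and begins producing the protein about 90 minutes after injury. She should therefore inject 2 mg/kg shortly before wounding and compare the fraction of the original area still open on days 1–3, including drug-treated wild types as controls.

This advice rests on limited evidence, and not every laboratory sees the same thing. She can check it by staining for p21 protein at 24 hours and counting dermis apart from epidermis. Unless the cells have demonstrably been depleted, matching curves leave her question open.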